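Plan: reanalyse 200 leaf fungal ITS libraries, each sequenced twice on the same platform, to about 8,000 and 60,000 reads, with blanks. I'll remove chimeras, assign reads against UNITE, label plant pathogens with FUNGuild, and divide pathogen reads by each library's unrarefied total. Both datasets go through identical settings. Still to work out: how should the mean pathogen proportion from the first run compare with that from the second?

The quantity being estimated is a fraction of reads, so the first question is whether depth changes its expected value. If pathogens make up 20% of a library, a run of 8,000 reads should contain about 1,600 pathogen reads and a run of 60,000 about 12,000. Both give 20%. The shallow run will miss more rare taxa, which lowers observed richness, but those misses are balanced on average by rare taxa that happen to be overcounted.

Skipping rarefaction might seem to leave the runs incomparable, but dividing by the total already accounts for depth. Random subsampling would preserve the expected proportion while adding noise. At an illustrative 20%, the counting error per library is roughly 0.45 percentage points at 8,000 reads and 0.16 at 60,000. Across 200 libraries, the standard error of the difference between run means is roughly 0.03 points.

A second concern is that identical settings need not behave identically at different depths. Chimera detection and any singleton filtering depend on read counts, so the deeper run may retain some rare sequences that the shallower one loses. To shift the mean by a full point, those sequences would have to make up at least about 1% of reads and be heavily skewed towards or away from pathogens. That is unlikely when abundant taxa supply most reads. Primer bias and gaps in UNITE or FUNGuild affect both runs alike, since the libraries are the same.

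The two mean pathogen proportions should therefore be essentially equal, probably within a fraction of a percentage point, with no systematic increase at greater depth. The 60,000-read run will give slightly more precise values per library and detect more rare pathogens. The unrarefied calculation is appropriate as planned.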